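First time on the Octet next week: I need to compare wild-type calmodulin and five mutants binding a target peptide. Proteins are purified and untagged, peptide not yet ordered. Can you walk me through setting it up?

Put biotinylated peptide on streptavidin sensors and keep the calmodulins in solution. Order the peptide today, since delivery may set your date. Ask for 1 to 2 mg at 95% purity, with biotin and a PEG spacer on the end farther from the binding motif, plus some unlabeled peptide.

1. Make 20 mM HEPES pH 7.4, 150 mM NaCl, 2 mM calcium chloride, 0.1% BSA and 0.02% Tween 20. Avoid phosphate, which precipitates calcium.
2. Exchange the proteins into this buffer without BSA or Tween, and measure their concentrations. Calmodulin lacks tryptophan and absorbs weakly, so use each variant's extinction coefficient and watch for nucleic acid contamination.
3. Soak sensors for at least ten minutes. Use a black 96-well plate with 200 µL per well, at 25 or 30 °C and 1,000 rpm.
4. Scout loading with 10 to 50 nM peptide. Choose the lowest loading that gives a clear binding signal, since crowding encourages rebinding.
5. Run a 60-second baseline, about 120 seconds of loading, a 120-second baseline, 300 seconds of association and 600 seconds of dissociation. Use the same wells for the second baseline and dissociation to minimize jumps.
6. Pilot wild type at 1, 10, 100 and 1,000 nM. Then run six threefold dilutions around each protein's estimated KD, alongside a loaded sensor in buffer and a peptide-free sensor in the highest concentration.
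7. Subtract the buffer reference, fit globally to a 1:1 model and inspect the residuals. Repeat with fresh dilutions, running wild type first and last.

If binding is calcium dependent, three 15-second dips in calcium-free buffer with 10 mM EGTA should regenerate the sensors. Re-equilibrate in calcium and confirm that the response returns.

For mutants too fast for kinetic fitting, use plateau responses to get KD. If dissociation has a long tail, add about 1 µM unlabeled peptide to separate dissociation wells to suppress rebinding.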